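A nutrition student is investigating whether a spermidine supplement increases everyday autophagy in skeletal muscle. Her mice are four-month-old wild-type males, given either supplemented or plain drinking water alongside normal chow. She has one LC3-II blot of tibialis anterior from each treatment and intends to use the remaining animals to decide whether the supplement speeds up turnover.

**What should she measure, and why are her blots insufficient?**

She needs accumulation during blocked clearance, because LC3-II abundance reflects both production and destruction. Each water group should receive intraperitoneal colchicine (0.4 mg/kg) or vehicle at 0 and 24 hours, with harvest at 48 hours. Using normalized LC3-II from shared blots, she calculates each colchicine mean minus its vehicle mean and tests the supplement-by-colchicine interaction.

**What must she establish before committing the cohort?**

She must see a clear colchicine response in fed mice drinking plain water. Fed muscle generally responds, making fasting unnecessary, but reports are mixed and only a local pilot settles it. Without that response, a real supplement effect could be invisible.

**What if the pilot shows no increase?**

She should call basal flux unresolved and add groups fasted during dosing, which address induced flux only. The fast needs specific approval, unrestricted water and close observation, and should be as brief as still permits accumulation. Extra colchicine is unsafe, because mice can die at 0.6 mg/kg.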